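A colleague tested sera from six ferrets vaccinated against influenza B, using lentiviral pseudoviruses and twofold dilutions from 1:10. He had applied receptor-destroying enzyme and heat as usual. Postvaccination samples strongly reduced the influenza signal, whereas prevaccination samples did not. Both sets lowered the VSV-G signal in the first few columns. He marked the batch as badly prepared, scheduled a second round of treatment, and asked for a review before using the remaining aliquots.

The customary response to a falling control is to blame the serum preparation, but that assumes properly treated serum leaves VSV-G alone. Ferret serum may neutralize it even after correct treatment. Repeating the preparation could consume the aliquots and change nothing.

His prevaccination samples spare the influenza reporter, which already argues against general inhibition. He should next test several serum pairs against RdPro, a modified RD114 envelope, beside VSV-G. The cells, backbone and treatment should stay the same, and the full series should begin at 1:10.

Each virus needs its own calculation: 100 × (reading with serum − background) / (reading without serum − background). If RdPro holds near 100%, within no-serum variability and without a slope, he can adopt it and keep the influenza titers. If it also declines, he should examine cell viability and general inhibition. This check matters because experience with RdPro in ferret sera is limited.

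If he cannot obtain RdPro, he should report titers normalized to no-serum wells and use the paired bleeds as evidence of specificity. He should not divide by the inhibited VSV-G signal.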